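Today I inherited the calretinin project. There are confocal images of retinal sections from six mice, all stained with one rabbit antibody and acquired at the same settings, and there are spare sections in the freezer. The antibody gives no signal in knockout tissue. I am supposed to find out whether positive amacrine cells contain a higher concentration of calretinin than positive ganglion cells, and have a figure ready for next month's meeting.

Ordinarily I would compare mean brightness, but that assumes the antibody detects calretinin equally well in both cell types, which the knockout cannot tell me. Bound calcium, partner proteins or fixation might conceal the epitope in one type. All six mice would share that bias, and even the order could be wrong.

So the spare sections come first. I will co-stain with a goat antibody, preferably against another epitope, titrating both, swapping fluorophores and including single-antibody controls for competition. Independent markers will define the cells.

From the background-subtracted means A and B of clearly positive cells, I will calculate d = log2(A/median A) − log2(B/median B), using each field's medians. If amacrine and ganglion cells sit one unit apart, the antibodies disagree twofold about my comparison. Confidence intervals will use mice as replicates.

I will claim a concentration difference only if both antibodies point the same way and their disagreement is small beside it. Otherwise, the figure will report labeling intensity for each named reagent until we have evidence such as mass spectrometry of sorted cells.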